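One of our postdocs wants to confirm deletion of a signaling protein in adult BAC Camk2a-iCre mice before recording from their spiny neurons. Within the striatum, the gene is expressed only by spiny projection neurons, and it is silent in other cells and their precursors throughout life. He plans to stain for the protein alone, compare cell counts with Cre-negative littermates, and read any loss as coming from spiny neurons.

His reading is sound. This line does recombine in about 80% of striatal cholinergic interneurons, which matters whenever they or their precursors express the floxed gene. In that case, both genotypes need a choline acetyltransferase co-stain before an effect is assigned to a cell type.

Here the cholinergic lineage never uses the gene, so recombination removes nothing those cells would have made. Any striatal signal that disappears belonged to spiny neurons. He should run the single stain on matched sections as planned and go on to his recordings.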